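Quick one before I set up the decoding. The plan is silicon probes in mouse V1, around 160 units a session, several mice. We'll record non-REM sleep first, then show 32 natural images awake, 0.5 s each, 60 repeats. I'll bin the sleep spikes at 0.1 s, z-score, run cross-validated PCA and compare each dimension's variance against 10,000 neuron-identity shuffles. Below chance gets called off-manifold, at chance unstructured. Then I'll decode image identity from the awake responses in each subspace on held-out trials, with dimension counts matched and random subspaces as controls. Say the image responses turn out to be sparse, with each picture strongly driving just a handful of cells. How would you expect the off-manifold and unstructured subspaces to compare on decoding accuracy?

PCA is most naturally suited to dense, roughly Gaussian signals, where large variance marks important structure. Sparse image responses need not follow that ordering. After z-scoring, every neuron has unit sleep variance, so a low-variance dimension is a contrast between cells that normally fluctuate together. Unstructured dimensions, with variance near one, tend to draw on cells that fluctuate independently.

One concern is that off-manifold dimensions might simply select visual neurons that are silent in sleep. Z-scoring largely removes this route. A rarely firing cell is rescaled to unit variance and, being weakly correlated with others, tends to land near chance. Such cells would have to dominate the low-variance loadings to explain the result, which is unlikely. Units with almost no sleep spikes should still be excluded because their scaling is unstable.

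The other concern is that sparseness might be mistaken for lack of structure. When a handful of normally coupled cells fire without their partners, they break the sleep correlations, and much of that response projects off-manifold. Those contrasts also cancel shared fluctuations, which tend to persist in waking. Even with equal signal in both subspaces, an illustrative noise variance of 0.5 rather than 1 would improve discriminability roughly 1.4-fold. Independent spiking noise will reduce that benefit, but reversing it would require image signals to be concentrated in weakly coupled cells, which sparseness alone does not imply.

The off-manifold subspace should therefore decode better than the unstructured one at matched dimension counts, and probably better than random subspaces, although the margin cannot be predicted. Unstructured decoding may still exceed the 3.1% chance level. Comparing each cell's image selectivity with its sleep population coupling and subspace loadings would show whether the advantage comes from sparse firing in normally coupled cells.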